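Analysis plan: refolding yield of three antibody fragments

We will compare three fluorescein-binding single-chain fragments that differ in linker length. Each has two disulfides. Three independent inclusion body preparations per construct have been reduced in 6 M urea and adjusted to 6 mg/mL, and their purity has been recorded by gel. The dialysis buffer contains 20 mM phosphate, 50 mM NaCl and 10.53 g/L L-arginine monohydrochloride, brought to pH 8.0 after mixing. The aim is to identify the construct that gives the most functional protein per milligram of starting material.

All constructs will be compared in the single buffer specified. We considered whether its final pH adjustment could depress recovery. That concern applies to arginine free base, which takes dilute phosphate to around pH 10–10.5 and may protect some folding proteins partly through alkalinity. With that reagent, we would compare an uncorrected buffer with a titrated one. Our monohydrochloride does not drive the pH upward, so the design needs no untitrated arm.

1. We will prepare one lot of buffer, adjusting the pH last and recording it at the dialysis temperature.
2. Each sample will be stirred on ice and slowly doubled in volume three times, using buffer containing fresh urea at 2 M, 1 M and 1 M. This gives 4, 2.5 and 1.75 M urea.
3. We will add half the resulting volume of urea-free buffer containing 0.2 M arginine hydrochloride at pH 8.0. The overall twelvefold dilution gives 0.5 mg/mL protein.
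4. Samples will be dialysed in separate cold baths for 16 hours, followed by 8 hours in fresh buffer.
5. We will read turbidity at 340 nm, centrifuge, and measure the volume and protein concentration of each supernatant. A non-reducing gel will be used to detect disulfide-linked oligomers.
6. Active binding sites will be measured by fluorescein titration at one assay pH. The primary outcome is functional yield, calculated as moles of active sites recovered divided by moles of fragment loaded. Soluble yield is secondary because it includes misfolded material.
7. We will report every preparation, together with each construct's mean and range. The highest mean determines the choice, which will be provisional if the differences are comparable to the variation between preparations.
8. An aliquot of the selected fragment will be tested in storage buffer before the remainder is exchanged.

The resulting ranking will apply to these refolding conditions only.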